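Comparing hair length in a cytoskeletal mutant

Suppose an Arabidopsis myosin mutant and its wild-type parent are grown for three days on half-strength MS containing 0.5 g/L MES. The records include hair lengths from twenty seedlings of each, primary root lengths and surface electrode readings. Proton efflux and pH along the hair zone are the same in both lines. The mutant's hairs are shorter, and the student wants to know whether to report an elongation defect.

The ordinary comparison is appropriate. Standard MES plates mislead when one genotype releases extra protons, acidifies its surroundings and thereby shortens its own hairs. Such lines need parallel plates with 10 mM MES, on which the ranking may reverse. Here, efflux and surface pH match, so unequal acidification cannot explain the difference and a second medium is unnecessary. Average the hairs within each seedling, compare genotypes with Welch's t-test, and give the difference with its confidence interval. If the interval excludes zero, report reduced hair elongation in the mutant.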